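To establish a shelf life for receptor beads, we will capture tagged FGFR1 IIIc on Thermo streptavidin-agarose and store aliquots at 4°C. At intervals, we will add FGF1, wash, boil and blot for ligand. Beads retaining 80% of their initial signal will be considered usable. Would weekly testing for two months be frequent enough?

The interval matters less than whether the signal can fall. The test measures a perishable binder together with a durable support, and a support's many weak contacts can hold analyte long after specific binding has gone. Similarly, beads carrying vesicles adsorb the RNA meant to be loaded into them, so failed and successful loading look alike.

Here, ligand held by agarose would persist as the receptor decayed. The curve would be too flat, and spent beads could pass week after week.

FGF1 can bind strongly to this resin, so please base the schedule on FGF2, whose recovery requires receptor even though it is the more basic protein. At each time point, add 5 µg per sample and wash with lysis buffer containing 0.3% Nonidet P-40, then PBS. Store empty beads alongside and give them the same ligand. Confirm at the outset that they retain much less than fresh receptor beads, and apply the 80% criterion after subtracting their signal. Weekly testing is then a reasonable start.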